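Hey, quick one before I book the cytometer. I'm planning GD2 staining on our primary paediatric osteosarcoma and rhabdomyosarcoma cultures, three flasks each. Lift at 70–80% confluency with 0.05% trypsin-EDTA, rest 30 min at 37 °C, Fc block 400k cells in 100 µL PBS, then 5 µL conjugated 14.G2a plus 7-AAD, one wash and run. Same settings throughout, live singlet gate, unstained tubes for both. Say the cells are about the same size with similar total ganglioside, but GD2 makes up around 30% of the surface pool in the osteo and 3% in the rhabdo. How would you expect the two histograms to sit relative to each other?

With similar cell size and ganglioside content, I'm starting from roughly ten times more surface GD2 on the osteosarcoma cells. Could the handling erase that? Trypsin cuts proteins, whereas GD2 is a glycolipid, and neither EDTA nor PBS extracts it. There is no detergent or solvent step, the warm rest precedes antibody binding, and Fc block doesn't cover the glycan. I don't see meaningful antigen loss there.

The antibody itself is less inert, because 14.G2a can injure GD2-rich cells, which would then take up 7-AAD and leave my live gate. To erase the difference, though, it would have to remove most of the bright population. Substantial killing is mainly a concern with longer, warm incubations, so I'd expect little during a short stain. I'd chill the cells after their rest and stain on ice.

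I also wonder whether binding stays proportional. If 5 µL holds roughly 0.5 µg, that supplies about five million antibodies per cell, which a very GD2-rich surface could deplete. Crowding could also limit binding. Both would narrow the gap, but the osteosarcoma should still bind more. A single wash adds a little background, with a similar effect.

I'd expect the osteosarcoma histogram clearly to the right, by roughly a decade in background-subtracted median or somewhat less. The rhabdomyosarcoma should be dimmer but probably still above its unstained tube, perhaps with overlapping tails. I'd book the cytometer and compare medians, since both could be largely positive, and titrate the antibody before quoting an exact ratio.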